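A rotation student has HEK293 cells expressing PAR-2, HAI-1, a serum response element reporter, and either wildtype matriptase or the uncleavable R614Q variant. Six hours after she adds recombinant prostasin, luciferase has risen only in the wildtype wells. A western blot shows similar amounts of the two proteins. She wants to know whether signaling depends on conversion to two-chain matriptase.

**Has she shown that conversion is necessary?**

No. Soluble prostasin stimulates wildtype but gives a false negative with R614Q, which equal expression cannot reveal.

**What should she do instead?**

She should omit the protein and cotransfect full-length, active, membrane-anchored prostasin, using 100 ng of plasmid per well of a 24-well plate and keeping HAI-1 fixed.

**What should she expect?**

R614Q should roughly match wildtype, while controls with inactive S238A prostasin or S805A matriptase stay near background. Sharing a membrane probably explains the difference, although that remains unproven.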